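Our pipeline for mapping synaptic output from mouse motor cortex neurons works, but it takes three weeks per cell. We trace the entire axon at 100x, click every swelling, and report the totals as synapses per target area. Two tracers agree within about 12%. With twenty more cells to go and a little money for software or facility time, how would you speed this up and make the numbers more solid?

I'd stop clicking every swelling, sample bouton density instead, and spend the money checking how swellings relate to synapses. Your 12% agreement shows reproducibility, but both tracers could be counting nonsynaptic swellings or undercounting multisynaptic boutons.

- Trace for length at 40x, keeping 100x for ambiguous branches. Trial semi-automatic tracing in the free Fiji plugin SNT before buying software.
- Within each target, separate passing trunks from terminal arbors. Count 50 µm stretches at regular intervals from a random start, aiming for about 200 boutons per class, then multiply density by length. Count small arbors completely.
- Test this by subsampling your finished cells, and choose the lightest sampling that stays within about 10% of the full counts.
- Buy serial EM time for roughly 50 swellings, plus intervening shaft, per class in your main targets, spread across animals. Apply separate conversion factors, since differences could distort your comparison between areas.

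Talk to the facility before preparing more brains, because EM needs suitable fixation. If it is too expensive, use confocal imaging with bassoon and Homer1, including a rotated-channel control for chance overlap, and call the results putative synapses.

Report length, boutons and estimated synapses separately, with confidence intervals. Your completed cells can then take the same corrections without retracing.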